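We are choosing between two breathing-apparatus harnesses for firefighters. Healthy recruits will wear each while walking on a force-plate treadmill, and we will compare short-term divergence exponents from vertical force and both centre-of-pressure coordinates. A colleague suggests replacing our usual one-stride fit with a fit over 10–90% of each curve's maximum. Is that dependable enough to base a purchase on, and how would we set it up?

Most people would fit one stride to all three signals and consider the comparison fair. Yet in healthy adults walking at preferred speed, the fast climb in log divergence is over by about 0.5–0.75 stride for vertical force. It continues for 1.5–2 strides in sideways centre of pressure, and longer in fore-aft. Your usual fit would mix climb and flattening for one signal while capturing only part of the climb for the others. These curves also fluctuate substantially, and the window strongly affects the slope.

Your colleague's suggestion is a workable way to cover each climb. Whether it would give you more dependable numbers is another matter, so do not let it decide the purchase unchecked. Your load, treadmill and processing could also change the timings.

1. Record a few recruits in both harnesses. A suitable pipeline takes 150 unfiltered strides and resamples them to 200 points per stride.
2. Reconstruct each signal in five dimensions, taking its delay from the first minimum of its mutual information.
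3. Plot each log divergence curve far enough to see it level off.
4. Define the percentage limits explicitly, because changing units shifts the whole curve. As a starting proposal, subtract the initial value, find the maximum of what remains, and fit from the first crossing of 10% of that height to the first crossing of 90%. See whether this behaves sensibly on your plots, and report the definition and curve length.
5. Overlay that line with the step and stride fits, then vary the fixed windows a little.

You can keep a fixed window if it sits within the fast climb for all three signals and those variations scarcely affect the slopes. If it fails, or you want the slope across each climb, use the 10–90% fit and report the one-stride results alongside it. Let stability influence the purchase only if both analyses favour the same harness.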